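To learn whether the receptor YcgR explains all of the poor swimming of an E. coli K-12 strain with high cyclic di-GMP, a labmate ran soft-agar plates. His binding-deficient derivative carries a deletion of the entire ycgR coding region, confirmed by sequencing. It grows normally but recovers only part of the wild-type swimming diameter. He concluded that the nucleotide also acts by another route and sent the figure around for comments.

The whole coding region is gone, so no YcgR pocket remains to bind anything. A partial phenotype can mislead when point mutations remove phosphate contacts but spare base recognition, since the protein may still hold its nucleotide. That cannot happen with this deletion, and neither a redesigned allele nor a binding assay is needed. His reading stands. He should report the fraction recovered as (deletion − parent)/(wild type − parent), using diameters from independent cultures, with the high cyclic di-GMP strain as parent. The remaining defect is independent of YcgR.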